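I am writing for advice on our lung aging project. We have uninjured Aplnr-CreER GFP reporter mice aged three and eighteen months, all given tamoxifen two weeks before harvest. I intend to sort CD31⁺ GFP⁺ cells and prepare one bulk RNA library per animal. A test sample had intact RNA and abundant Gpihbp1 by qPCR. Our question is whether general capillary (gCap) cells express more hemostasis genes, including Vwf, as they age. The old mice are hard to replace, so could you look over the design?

The usual approach is to sort CD31⁺ GFP⁺ cells and confirm a capillary transcript, but that also admits labeled arterial and venous cells, including venules that express Gpihbp1. Arteries and veins hold a few percent of the label in sections, possibly an undercount, and the fraction in a sort is unmeasured. Because larger vessels are rich in Vwf, recovering more of them from old lungs could produce exactly the increase you are seeking.

Develop a stricter sort in young animals, then check it in as few old ones as you can.

1. Keep your present gate as the parent, restricted to live CD45⁻ EpCAM⁻ Ter119⁻ singlets.
2. Remove cells bearing CD157, a candidate marker for veins and venules.
3. Enrich further for high Kit, a candidate for leaving arterioles and other venules behind. Its expression may be graded, so it cannot certify a cell.
4. Run fluorescence-minus-one controls at each age, and save parent, CD157⁻ Kit-high and excluded cells from a pilot.
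5. Test all fractions for vein genes (Slc6a2, Bst1, Amigo2), an artery gene (Gja5) and gCap genes (Aplnr, Kit). Stop narrowing the gates once depletion no longer improves or RNA yield gets too low.

Validation rests on losing vessel markers that were not used for sorting. Passing cells through the cytometer again cannot supply that evidence.

Read the old samples with particular care. Slc6a2 covers the venous subsets well in young lungs, but by eighteen months gCap cells themselves can upregulate both it and Vwf. Neither proves contamination, and gating until they vanish could erase real aging biology. Consult several other venous markers, and locate both transcripts in age-matched sections or single-cell profiles. The latter would also let you count residual contaminants.

If you cannot get separation, either select gCap cells from single-cell sequencing or limit your claim to gCap-enriched Aplnr-lineage endothelium. Any later injury arm will need its own validation, especially in old mice, since activated gCap cells keep GFP while losing identity markers such as Kit.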